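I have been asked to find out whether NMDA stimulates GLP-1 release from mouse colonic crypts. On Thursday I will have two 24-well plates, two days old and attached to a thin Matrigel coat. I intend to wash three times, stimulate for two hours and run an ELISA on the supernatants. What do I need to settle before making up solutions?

My instinct is to drop Mg²⁺ to unblock the receptors, but settled crypts can lift quickly without it, and I could lose both plates. Weakened integrin grip is the likely reason, though unproven. I'll rehearse the whole assay in spare wells at 0 and 1.2 mM Mg²⁺, keeping temperature, pH and pipetting alike, and count the same fields before and after. If only the zero wells empty, I'll try stepping down from 1.2 mM to the lowest level they withstand. If I then need none at all, I'll switch to GLUTag cells, which cope without it.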